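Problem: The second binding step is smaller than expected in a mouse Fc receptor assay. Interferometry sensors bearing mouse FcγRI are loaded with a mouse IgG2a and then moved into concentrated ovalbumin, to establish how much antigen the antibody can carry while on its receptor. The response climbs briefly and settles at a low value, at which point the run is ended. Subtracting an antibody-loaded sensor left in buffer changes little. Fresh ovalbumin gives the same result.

Possible cause: Ovalbumin binding may be speeding the antibody's exit from the receptor. Departing complexes then mask incoming antigen and mimic saturation. The reference tracks only antigen-free antibody, so neither subtraction nor scaling by its remaining fraction restores the missing signal.

Check: Extend the step beyond the point where it settles. Five to ten minutes can be enough on Fc receptors. Using matched loads, compare the highest ovalbumin concentration with buffer and with an unrelated protein, and include a nonbinding antibody in ovalbumin. View the data before subtraction. Induced release appears as a fall that outpaces the reference with the specific pair alone. A trace that ends under the reference is especially persuasive, although one that stays above may still be affected.

Remedy: If release appears, measure antigen binding with the IgG2a linked covalently to amine-reactive sensors, and do not report the receptor plateau as a binding capacity.

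Caution: Evidence on Fc receptors is sparse, and the mechanism is unsettled. Run this check for every antibody and antigen you combine.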